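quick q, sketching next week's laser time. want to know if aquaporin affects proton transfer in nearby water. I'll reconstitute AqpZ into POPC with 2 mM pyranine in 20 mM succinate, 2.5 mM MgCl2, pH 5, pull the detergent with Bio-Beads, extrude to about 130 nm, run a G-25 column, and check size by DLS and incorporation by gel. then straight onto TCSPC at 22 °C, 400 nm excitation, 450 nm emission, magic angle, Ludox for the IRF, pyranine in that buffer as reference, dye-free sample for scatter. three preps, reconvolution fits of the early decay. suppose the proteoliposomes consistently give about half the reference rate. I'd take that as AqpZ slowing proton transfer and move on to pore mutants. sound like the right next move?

Let's start with where the pyranine sits when the laser hits it. At pH 5 it is almost entirely protonated, so the early 450 nm decay reports the excited dye giving up its proton. The G-25 column removes free external dye, but keeps both dye dissolved in the lumen and dye stuck to the vesicles.

Roughly, a 130 nm vesicle holds a thousand dye molecules facing over sixty thousand inner-leaflet lipids, equivalent to about 100 mM lipid. Even weak affinity could therefore put a substantial fraction on the wall. Pyranine is strongly anionic and can associate with choline headgroups, and magnesium may encourage that. Among headgroups, water reorganises slowly and the proton escapes less easily, so we could see half the rate without any AqpZ. Dye could also bind positive patches on the protein, reporting its own binding site. Neither DLS nor the gel would reveal this, and the buffer reference contains neither surface.

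Other worries hold up less well. Self-quenching at 2 mM would tend to shorten the decay, which is the wrong direction. Leaked dye would resemble the reference and shrink the difference. The dye-free sample covers scatter, and magic-angle detection removes rotation. Meanwhile, dissolved dye mostly sits many nanometres from any protein, while water is perturbed over roughly one, so a twofold overall slowing itself hints at binding.

I think the risk of crediting AqpZ with a dye-binding effect is high, so I'd hold the mutants and add two things next week. First, we make protein-free POPC vesicles, taken through identical detergent, Bio-Bead and column steps, our reference. Second, we record time-resolved anisotropy on both vesicle types, since bound dye tumbles far more slowly. If plain vesicles are equally slow, the membrane probably explains it. Extra slowing with AqpZ, without extra immobilised dye, would justify the mutants.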